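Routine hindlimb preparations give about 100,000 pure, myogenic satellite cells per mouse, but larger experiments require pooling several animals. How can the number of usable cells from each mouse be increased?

The best gain usually comes from harvesting more muscle, releasing its cells more completely and keeping them alive. A yield of 100,000 is respectable, but optimised preparations can reach two or three times that. Adding forelimb, pectoral and back muscles can roughly double the starting tissue, provided the experiment tolerates mixed muscle origins. Scale the digest volume to match.

Digestion itself activates p38 and JNK, reducing survival, so try inhibiting both with 10 µM SB202190 plus 2.5 µM SP600125 from mincing through sorting, at one-tenth strength for harvest and washes. The gain may vary, so compare live yield per gram against DMSO alone. Omit them when studying the stress response.

Mince finely and digest each set of hindlimbs in 10 ml of 2 mg/ml collagenase A, 3 mg/ml dispase II and 10 µg/ml DNase I, with calcium and magnesium, for about 40 minutes at 37 °C with agitation. Halfway through, move released cells to ice and give the fragments fresh enzyme. Digest longer only if release is poor. Follow with ten passes through a 20G needle to free cells from beneath the basal lamina. Dilute well before spinning at 500 g for ten minutes, rinse the strainers, and collect into serum-coated tubes. To locate losses, redigest the strainer residue, respin a supernatant and count before and after purification in one preparation. If sorting is the costly step, use a yield mode or magnetic depletion, and recheck Pax7 purity.

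If proliferating myoblasts will do, expansion offers far more. Plate on laminin or dilute Matrigel in Ham's F10 with 20% fetal bovine serum and 2.5 to 5 ng/ml FGF2, passaging before about 60% confluence to prevent differentiation. One mouse can then supply millions of cells within one to two weeks, and early passages can be frozen. Cultured cells lose quiescence and much of their engraftment capacity, however. A p38 inhibitor or soft hydrogel limits the loss of potency, but does not make them equivalent to fresh cells.

Where fresh cells are essential, reduce the assay's appetite. Low-input RNA sequencing works with a few thousand cells, and ATAC-seq or CUT&Tag with roughly 5,000 to 50,000, which keeps each mouse as its own replicate. Juvenile mice give more cells per gram, but many are still cycling, so for assays needing large numbers of fresh adult cells, pooling remains appropriate, with each pool counted as one replicate.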